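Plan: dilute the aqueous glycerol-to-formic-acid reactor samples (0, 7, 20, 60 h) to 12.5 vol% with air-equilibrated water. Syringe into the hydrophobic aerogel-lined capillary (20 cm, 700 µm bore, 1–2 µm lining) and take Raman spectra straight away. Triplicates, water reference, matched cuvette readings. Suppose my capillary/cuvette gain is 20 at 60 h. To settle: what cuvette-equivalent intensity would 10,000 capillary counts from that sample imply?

The lining guides light only while its pores stay air-filled, so could air dissolving into the sample pull liquid in? Each sample is 87.5% air-equilibrated water, so even fully degassed reactor liquid could lower pore pressure by only about 0.12 atm at equilibrium. Forcing water into hydrophobic pores tens of nanometres across takes roughly tens of atmospheres, and dilute glycerol and formic acid reduce that barrier only modestly. The lining will stay dry, and the gain of 20 was measured on this very sample anyway.

Cuvette-equivalent intensity is therefore 10,000 / 20 = 500 counts, for the same background-subtracted band and acquisition settings. This applies to the diluted 60 h sample.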